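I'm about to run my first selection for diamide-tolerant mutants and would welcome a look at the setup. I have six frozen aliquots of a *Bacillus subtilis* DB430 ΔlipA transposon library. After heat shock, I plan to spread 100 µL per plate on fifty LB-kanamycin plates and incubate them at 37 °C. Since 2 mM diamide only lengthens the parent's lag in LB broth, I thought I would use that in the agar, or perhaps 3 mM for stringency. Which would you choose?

I would use neither, as both will leave you with fifty empty plates. Recovery of the unshocked parent in broth greatly overstates what the shocked library can take on LB-kanamycin agar, where 400 µM is enough to prevent colonies for 40 hours.

1. Use one aliquot to find the working dose. Make fresh selection plates at 100, 150, 200, 300 and 400 µM, and one without diamide. The steps are close because the usable window is narrow.
2. Apply your intended heat shock, and spread 100 µL at the density you will use for the screen. Matching these conditions matters most.
3. Inspect the plates at 16, 24 and 40 hours. Expect weakly tolerant satellites at 100 µM after about 16 hours, and single colonies around 200 µM. If the diamide-free plate is bare, sort out viability before going further.
4. Pour the fifty plates at the concentration that gives sparse, discrete colonies.
5. Save 2 mM for retesting every pick in broth against the parent. Most will do no better, so take forward only those that clearly recover sooner.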